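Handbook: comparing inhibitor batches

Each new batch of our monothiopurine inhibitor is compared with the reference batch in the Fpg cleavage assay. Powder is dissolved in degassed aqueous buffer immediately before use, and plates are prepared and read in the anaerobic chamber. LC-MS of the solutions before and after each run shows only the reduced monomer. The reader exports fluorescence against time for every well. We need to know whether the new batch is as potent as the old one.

Use an ordinary dose-response comparison. Thione potency can mislead when a stock, typically one kept in DMSO, has formed a disulfide that oxidises the enzyme's zinc finger. That situation calls for zinc release rates and an excess-TCEP control. Our solutions are fresh, free of DMSO and verified as monomer through the run, so that extra work is unnecessary here.

1. Set the acceptable potency ratio before starting. Base it on the assay's usual repeatability and the intended use, so that the result cannot influence the criterion.

2. Prepare ten threefold dilutions of each batch, centred on the expected IC50 and staying within solubility. A wide range defines both ends of the curve.

3. Put both series on the same plate in triplicate, with uninhibited and enzyme-free wells. Sharing a plate keeps daily changes in enzyme activity out of the comparison.

4. Include wells containing compound and already cleaved substrate. These reveal quenching that could be mistaken for inhibition.

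5. Give all wells the same preincubation, then start them with the same substrate concentration. An IC50 can depend on either condition.

6. Take the slope of the early, linear part of each trace, because substrate depletion distorts later readings. Calculate percent activity as 100 × (sample slope − blank slope)/(uninhibited slope − blank slope).

7. Fit a four-parameter logistic curve to each batch. Check that the slopes and plateaus agree, since a single ratio only describes curves of similar shape.

8. Repeat from three independent weighings to capture preparation error. Divide the new IC50 by the reference IC50 for each run, calculate the mean and confidence interval of the log ratios, and convert back.

9. Accept the batch if that interval lies within the preset limits. Record the conditions, and describe the result as equivalent potency, since an IC50 does not establish a binding mechanism.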